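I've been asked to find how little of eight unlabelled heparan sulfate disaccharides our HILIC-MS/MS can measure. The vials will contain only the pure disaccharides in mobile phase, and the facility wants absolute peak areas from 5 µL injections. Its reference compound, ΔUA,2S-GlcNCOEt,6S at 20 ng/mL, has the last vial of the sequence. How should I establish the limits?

Trace analytes alongside a close analogue give me pause. A relative added equally to every vial can supply background that outlasts dilution. Used as an internal standard, this one can leave ΔUA,2S-GlcNAc,6S needing about tenfold more material, probably through an impurity.

But that requires it to enter the same injection as the analytes. Here it sits separately and runs after them all, so even carryover cannot reach my series.

An ordinary external calibration will do. I'll run solvent blanks, then ascending dilutions, fit area against amount for each disaccharide, estimate limits from the low-level scatter and slope, and confirm them with replicate low standards.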